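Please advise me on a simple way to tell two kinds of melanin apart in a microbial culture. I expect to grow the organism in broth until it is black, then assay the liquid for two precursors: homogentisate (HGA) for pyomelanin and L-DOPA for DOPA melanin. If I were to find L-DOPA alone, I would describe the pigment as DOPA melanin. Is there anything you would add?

I would add earlier samples, because that result would support neither half of your conclusion. L-DOPA can occur in *Aeromonas* cultures that have no pigment at all. And *Aeromonas media* WS, a pyomelanin producer, has no detectable HGA left after two days of shaking in LB at 30°C, despite a peak at one day and darkening until three. You will have to find out whether your culture shares this behaviour, since it would hide HGA from your assay.

Draw off broth at intervals of 6 to 12 h, starting ahead of any colour and ending at black. Clear the cells, log the absorbance at 400 nm, and freeze each supernatant at once with one-tenth volume of glacial acetic acid.

Try the first tinted tube alongside the last, with an HGA standard and a sample spiked before processing. A positive last tube means endpoint testing suffices. An early positive alone means you should find the peak among your stored tubes. Two negatives call for checking the spike and assaying everything else.

If genetics is possible, knock out and restore *hppD*, the gene needed to form HGA, to see whether the pigment depends on it. Name the pigment once this work is done.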